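To learn whether the protein TDP43 must form droplets to splice RNA, researchers mutate it so that it cannot. Replacing the aromatic residues throughout its disordered segments also removes two tryptophans that separately support splicing, making droplets seem essential.

Microbiologists replace tyrosines with phenylalanine to mimic an unphosphorylated protein. In one bacterial kinase, this can imitate phosphorylation instead, probably by breaking a contact between subunits. In each case, the replaced residues appear to have a second job.

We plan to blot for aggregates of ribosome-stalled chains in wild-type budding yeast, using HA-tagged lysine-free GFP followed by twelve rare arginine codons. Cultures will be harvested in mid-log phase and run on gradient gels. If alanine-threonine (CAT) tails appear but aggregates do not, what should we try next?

Replacing a whole residue class risks losing more than the intended chemistry. Here, lysines are removed to escape ubiquitylation by Ltn1, but may, like those tryptophans, be needed for something else. Lysine-free GFP accumulates poorly, possibly because it misfolds, and this reporter under-reports aggregation even though tailing proceeds.

Gentler mutagenesis helps with TDP43, but any lysine kept here could offer Ltn1 a target. Move instead to an HA-tagged Protein A ZZ domain with every lysine changed to arginine. Follow it with a hammerhead ribozyme and in-frame GFP, without an intervening stop codon. This combination gives conspicuous aggregates. Adopt both the carrier and the stall trigger, because their separate contributions are unknown.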